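A hasty reader sees flat fluorescence in a silk and tissue-matrix gel and concludes that no fluorescent crosslinks are forming. Yet the crosslinking reagents dim the matrix's own glow, possibly by oxidation, which can mask a rise.

In frozen leaves, the error runs upward. One photosynthetic complex, photosystem II, emits a long tail of light into the band assigned to photosystem I, exaggerating the apparent energy transfer between them. In both cases, a channel credited to one source contains two.

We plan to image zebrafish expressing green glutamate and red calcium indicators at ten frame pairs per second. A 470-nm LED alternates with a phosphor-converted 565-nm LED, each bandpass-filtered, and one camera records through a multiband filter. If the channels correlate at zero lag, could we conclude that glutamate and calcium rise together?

Here too, the detector accepts two emitters.

| Case | Intended signal | Other contributor |
|---|---|---|
| Gel | Crosslinks | Fading matrix |
| Leaf | Photosystem I | Photosystem II |
| Red frames | Calcium indicator | Green indicator, if excited |

As in the leaf, shared light could exaggerate coupling, so the conclusion must wait.

Phosphor-converted 565-nm LEDs also emit near 425 nm, and this can pass a narrow filter and excite green indicators. Whether it does on this rig needs testing, but unlike the leaf's tail, it can be stopped at the source. Put a 450-nm longpass in the 565-nm excitation path, and image a green-only fish with and without it. If the signal falls beyond ordinary transmission loss, repeat the recordings with the longpass before correlating or unmixing them.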